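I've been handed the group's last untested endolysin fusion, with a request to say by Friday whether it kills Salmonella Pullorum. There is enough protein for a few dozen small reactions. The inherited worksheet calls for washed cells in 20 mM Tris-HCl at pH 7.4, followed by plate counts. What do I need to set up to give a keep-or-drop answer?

I couldn't trust a negative from that worksheet alone. One fusion leaves an Enteritidis strain untouched in that buffer but kills it in HEPES, or in Tris at pH 8.0. Mine may or may not do likewise, so I'll look.

I need 20 mM Tris-HCl and 20 mM HEPES, each at pH 7.4 and 8.0, with 20 µM enzyme and an enzyme-free twin for every tube. I'll incubate at 37°C and plate at 0, 3, 6 and 12 hours. Repeatable killing anywhere, with the twin surviving, means I keep it. Otherwise I'll list the conditions and drop it.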